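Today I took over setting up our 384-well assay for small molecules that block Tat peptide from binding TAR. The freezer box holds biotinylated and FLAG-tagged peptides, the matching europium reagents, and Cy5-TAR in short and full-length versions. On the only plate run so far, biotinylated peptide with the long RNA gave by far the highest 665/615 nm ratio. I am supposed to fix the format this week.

I need signal that an inhibitor can remove, and both streptavidin and long RNA can add brightness unrelated to the binding site. I will therefore judge all four combinations by how far the ratio falls with bulge-deleted TAR, arginine-substituted Tat or tenfold unlabeled wild-type competitor. Unlabeled mutants should leave it alone. I expect to choose FLAG with the short hairpin, which should be dimmer but lose roughly two thirds of its signal to competitor. That expectation rests on limited evidence, so my own controls will decide.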